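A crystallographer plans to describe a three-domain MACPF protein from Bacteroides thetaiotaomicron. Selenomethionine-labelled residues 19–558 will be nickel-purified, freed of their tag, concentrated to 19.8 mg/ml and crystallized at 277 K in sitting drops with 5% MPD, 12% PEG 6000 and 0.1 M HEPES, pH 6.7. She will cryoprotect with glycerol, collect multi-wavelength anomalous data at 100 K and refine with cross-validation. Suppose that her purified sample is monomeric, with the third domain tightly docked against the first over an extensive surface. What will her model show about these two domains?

Her model will show the third domain packed tightly against the first within a single polypeptide chain, burying an extensive surface, just as in the purified monomer.

Could the crystal lattice impose a different arrangement? Packing can select among orientations when domains are joined by flexible linkers or touch over only a small area, because moving them then costs little energy. Here the two domains are already held together by a large interface in solution. Individual lattice contacts are generally small and weak by comparison, so they may shift surface loops and side chains but are very unlikely to pull these domains apart. The conditions are also mild, with near-neutral pH and modest PEG and MPD concentrations, and selenomethionine, glycerol and cooling normally leave domain organization intact.

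Given adequate diffraction, the anomalous data will provide experimental phases, so the domain positions will come directly from her own electron density. She can trace the interface, calculate its buried area and describe the docked arrangement as that of the soluble monomer.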